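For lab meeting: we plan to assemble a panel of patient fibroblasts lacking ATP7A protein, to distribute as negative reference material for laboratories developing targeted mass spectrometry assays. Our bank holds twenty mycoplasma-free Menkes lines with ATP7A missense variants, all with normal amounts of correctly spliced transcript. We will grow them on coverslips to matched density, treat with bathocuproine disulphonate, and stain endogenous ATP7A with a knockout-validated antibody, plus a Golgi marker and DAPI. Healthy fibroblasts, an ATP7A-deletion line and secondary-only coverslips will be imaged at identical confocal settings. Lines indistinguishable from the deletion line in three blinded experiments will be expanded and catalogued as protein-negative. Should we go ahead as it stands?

Your imaging controls deal well with the usual staining problems. The knockout-validated antibody and deletion line establish specificity and background, and blinding with fixed settings limits scoring bias. Copper chelation should keep normal ATP7A concentrated at the trans-Golgi network, where it is easiest to see.

The harder question is what a blank image means in these particular lines. All twenty carry missense variants and have normal amounts of correctly spliced transcript, so you should expect them to translate full-length protein. Some variants will be misfolded and rapidly degraded, but degradation generally lowers the steady-state amount without eliminating it. Misfolded ATP7A can also be retained in the endoplasmic reticulum, and chelation will not reliably return it to the Golgi. A reduced amount spread across that much larger compartment could easily disappear into fibroblast background. A substitution might also disrupt or mask the epitope, which knockout validation does not test. Repeating the experiment three times would reproduce each of these misses faithfully.

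Now consider what your recipients will measure. They will denature and digest the cells, then look for specific peptides, regardless of where the protein sat or how it was folded. Nearly all of those peptides will be unchanged by a single substitution, and a good targeted assay may detect amounts that your microscope cannot. Laboratories could then mistake real ATP7A signal for interference, discard good transitions or set their blank limits too high. A western blot would catch some of these lines, but it would still not establish absence at your users' sensitivity.

I would therefore not go ahead as it stands, because there is a high risk that lines catalogued as negative would contain ATP7A. Build the panel from your deletion line and additional deletion or engineered knockout lines whose lesions remove the sequence encoding the target peptides, and confirm each by targeted mass spectrometry before distribution. The missense lines may be useful as low-abundance material, but this screen cannot justify calling them protein-negative.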